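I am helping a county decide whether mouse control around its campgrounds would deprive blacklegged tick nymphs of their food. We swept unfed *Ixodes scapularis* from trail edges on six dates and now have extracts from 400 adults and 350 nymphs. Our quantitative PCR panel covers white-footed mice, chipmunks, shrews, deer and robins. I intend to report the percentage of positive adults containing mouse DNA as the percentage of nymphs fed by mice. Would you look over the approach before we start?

That percentage could overstate the case for mouse control. In the related *Ixodes ricinus*, DNA from the larval meal can last into adulthood and be found about as often as DNA from the nymphal meal. A tick that fed first on a mouse and then on a robin could show mouse, robin, both or neither. Here is what I would do.

First, run three replicates of every extract alongside negative controls, since scarce template is easily missed.

Second, use your nymphs to describe larval hosts, because they have had just one meal. Describe every adult result as "larval or nymphal meal, stage unresolved," even when mouse is the only signal or a strong one.

Third, accept two hosts in an adult when controls are clean and the assays do not cross-react. Look for contamination or interrupted feeding if an adult has three or more, or a nymph has two or more.

Fourth, calculate shares of detected meals for adults and nymphs separately. Count each host once per tick and divide its detections by all host detections. Make no correction for how much DNA its blood contains.

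Fifth, compare detection rates and shares across your six dates. Signals decay after the molt, unevenly among hosts, which can mimic a change in feeding.

Sixth, test your claim with (A − fL)/(1 − f), the approximate mouse share of nymphal meals. A is the mouse share in adults, L is that in questing nymphs, and f is the unknown larval fraction of adult detections. You need comparable cohorts and detectability. Try a wide range of f, dropping values that make any share negative. Tell the county only what stays true across that range, and collect nymphs from animals for direct evidence.

Support for this persistence is slim, and other laboratories report mixed results, so do not borrow a value for f. Check your species by rearing ticks on two different blood sources in succession and assaying the adults.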